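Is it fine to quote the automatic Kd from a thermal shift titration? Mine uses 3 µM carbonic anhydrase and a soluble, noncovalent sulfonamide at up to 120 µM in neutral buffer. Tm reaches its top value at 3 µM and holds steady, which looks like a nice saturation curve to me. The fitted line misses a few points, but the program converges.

That automatic Kd could be ten or more times too large. Unlike occupancy, Tm should keep increasing past saturation at equilibrium. A ceiling at one equivalent can occur with picomolar binding, possibly because the ligand dissociates too slowly. Your program sees ever more free ligand producing the same shift and concludes that affinity is lower.

Confirm how much protein is active, then collect several points between 1.5 and 6 µM. Pin a ligand-depletion model to just the zero-ligand Tm and the first saturated Tm, keeping the unfolding parameters and binding enthalpy fixed. Leave the remaining plateau visible but out of the fit.

Next, deliberately weaken the interaction by running at pH 5, with unfolding parameters appropriate to it. Divide each observed Kd by (1 + 10^(pKs − pH))(1 + 10^(pH − pKz)), where pKs is the sulfonamide pKa and pKz is the zinc-water pKa. These intrinsic values should differ by no more than about twofold, or your number is unconfirmed. The fix has not been widely tested, so seek independent support from calorimetry around pH 10.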